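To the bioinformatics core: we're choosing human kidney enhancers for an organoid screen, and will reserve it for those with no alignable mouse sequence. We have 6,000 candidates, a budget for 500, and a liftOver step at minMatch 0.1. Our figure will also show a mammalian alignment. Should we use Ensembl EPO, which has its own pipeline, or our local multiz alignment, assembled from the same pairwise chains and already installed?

Use EPO, and let it inform the selection as well as the figure. You are choosing things because a search found no match for them, and every filtered search leaves some true matches out. Another source can reveal those omissions only if it had a separate chance to find them. One derived from the first mostly repeats them.

Your multiz alignment inherits the chains' gaps, so it would appear to confirm the liftOver failures. You would then spend screen places on enhancers that do have mouse counterparts. At this distance, an independent source may recover something like half of the failures, though that estimate is thinly supported.

A candidate should qualify only when both the chains and EPO fail to place it. Send us the intervals and their assembly. We'll match coordinates and flag every candidate that either lifts over or has at least one base aligned to a mouse base in EPO. We'll also review gene order around a sample of EPO-only placements, and return the unflagged candidates for you to choose from.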